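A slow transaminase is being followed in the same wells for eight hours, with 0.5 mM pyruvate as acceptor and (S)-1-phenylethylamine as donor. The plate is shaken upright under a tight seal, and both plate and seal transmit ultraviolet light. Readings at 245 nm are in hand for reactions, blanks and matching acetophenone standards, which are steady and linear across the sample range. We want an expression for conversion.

The usual approach treats upright wells as clear solutions, which fails if the signal comes from a solid. That happens with 2-(4-nitrophenyl)ethan-1-amine, whose red precipitate needs collecting on clear adhesive film by inverted shaking.

Here, however, the donor is 1-phenylethylamine, which yields dissolved acetophenone, so upright incubation is right. The Beer–Lambert law gives blank-corrected absorbance A = mc + b, with slope m and intercept b taken from the standards. Each amination releases one acetophenone, so product concentration is c = (A − b)/m. Conversion (%) is therefore 100 × c / 0.5 mM.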